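Count every PCR peak from an Arctic water sample as a species of the diatom Pseudo-nitzschia, and you may report one too many. The supposedly genus-specific primers also amplify a cold-water diatom of another genus, whose product falls within the expected size range.

Listeria typing has a similar trap. A PCR pattern usually read as lineage I also occurs in some lineage III strains, and that lineage can be common in fruit packinghouses. Both tests faithfully detect a marker that has more owners than their users suppose.

Users of our fly facility should bear this in mind for requests like the following.

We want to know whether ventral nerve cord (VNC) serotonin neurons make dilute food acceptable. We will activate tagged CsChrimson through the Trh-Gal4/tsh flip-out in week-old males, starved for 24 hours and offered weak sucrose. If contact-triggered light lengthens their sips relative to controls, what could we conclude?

Your counterpart to the primers is tsh, and the unintended matches are a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL cells sit where known sugar-responsive neurons sit, so you risk assigning a brain response to the cord. Unlike a stray peak, their contribution cannot be subtracted afterwards.

We recommend imaging the effector with serotonin co-staining in several flies of the behavioural genotype. If both clusters are labelled, conclude that activating VNC, SEL and PLP neurons together lengthens sips in starved flies. To name the VNC alone, remove the brain expression, verify its absence, and show that the effect survives.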